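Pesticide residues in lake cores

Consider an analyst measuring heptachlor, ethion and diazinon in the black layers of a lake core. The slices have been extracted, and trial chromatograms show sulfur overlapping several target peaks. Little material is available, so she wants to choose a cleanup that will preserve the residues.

Such chromatograms arise because sulfur accumulates in oxygen-poor mud and dissolves alongside pesticides. Fine copper powder removes it but can destroy these analytes. Rejecting all copper is nevertheless a mistake, since coarse granules preserve roughly 85–90% in solvent and are generally at least as gentle as tetrabutylammonium sulfite.

Activate 10–40 mesh granules with concentrated hydrochloric acid, then triple-rinse successively with ultrapure water, methanol and dichloromethane. Add them until fresh metal remains untarnished, and refrigerate overnight. Because real matrices may behave differently, compare treated and untreated portions of a spiked extract first.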